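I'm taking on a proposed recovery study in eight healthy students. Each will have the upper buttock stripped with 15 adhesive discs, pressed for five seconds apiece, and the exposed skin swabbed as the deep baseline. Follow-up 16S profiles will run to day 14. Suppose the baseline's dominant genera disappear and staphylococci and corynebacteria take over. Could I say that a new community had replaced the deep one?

A claim of replacement assumes that somebody was there in the first sample, yet I'd be taking it after peeling off the habitat. As true signal shrinks, a small constant contamination becomes most of the reading. When signal returns, those contaminants seem to die out.

Fifteen strips can be enough to leave no detectable bacterial DNA on the upper buttock. My vanishing genera could therefore be from the extraction kit, and the apparent newcomers could be the old residents returning. I might report replacement when I was watching recovery, and this design couldn't separate the two.

I need a baseline from about 10 strips, while the wound stays at 15. Other labs don't all agree on where the DNA runs out, so I'll try our discs at 0, 5, 10 and 15 strips and use the last depth with a qPCR load securely above air blanks. The baselines, including intact skin, will come from individual patches on the opposite buttock. For days 1, 3, 7 and 14, I'll make four wounds at the outset and sample one each time.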